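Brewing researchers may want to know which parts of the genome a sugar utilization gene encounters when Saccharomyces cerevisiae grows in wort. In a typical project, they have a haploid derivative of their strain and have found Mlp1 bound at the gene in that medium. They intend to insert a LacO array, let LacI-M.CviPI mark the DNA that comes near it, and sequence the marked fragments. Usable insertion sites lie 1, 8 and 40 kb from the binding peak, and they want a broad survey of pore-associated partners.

The 8 kb site is the best starting point, as long as the binding map shows no nearer Mlp1 peak in either direction.

Although the 1 kb site seems to represent the gene most faithfully, it puts the enzyme on a very short leash. Chromatin next to a pore attachment probably samples little of the nucleus, whereas a longer tether lets stable methyl marks accumulate on many partners. Within about 3 kb, expect several-fold to over tenfold fewer distant contacts than at 6–9 kb, even when local labeling looks excellent. At 40 kb, more of the partners are likely to lie away from pore sites.

Insert 256 repeats, induce weakly for about two hours, and compare with cells that express the enzyme but have no array. Count enriched nucleosome-depleted regions on other chromosomes or more than 30 kb away, and state the offset with the result.

The best spacing has not been established precisely, and restricted motion is an inference. A second insertion at a similar offset helps reveal whether the chosen site is unusual.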